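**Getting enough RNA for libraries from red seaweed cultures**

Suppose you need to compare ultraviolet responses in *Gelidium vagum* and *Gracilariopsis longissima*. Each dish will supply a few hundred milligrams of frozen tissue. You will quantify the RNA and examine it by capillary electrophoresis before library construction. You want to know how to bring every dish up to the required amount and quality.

The usual approach is to treat these as difficult, polysaccharide-rich plants and use CTAB with lithium chloride, which in both species wastes about three quarters or more of the recoverable RNA. What remains is also less intact. Moving to the specialist PowerPlant kit does not rescue the yield, and QIAzol lysis brings integrity problems.

**Remedy.** Use phenol-free guanidine lysis and silica binding, either with the standard RNeasy Plant Mini kit or as follows.

1. Put 150–200 mg of frozen, ground tissue into 0.5 mL of buffer containing 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Vortex for 60 seconds.
2. Remove solids with a five-minute spin at 15,000 × g.
3. Blend the cleared lysate with its own volume of absolute ethanol and run it through a silica RNA column.
4. Apply a single wash of 3 M sodium acetate (400 µL), followed by two of 70% ethanol (500 µL each).
5. Centrifuge until dry and recover the RNA in 20 µL of water.
6. Include a precautionary DNase digestion.

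**Cause.** This has not been pinned down. Swelling agar may retain RNA in CTAB buffer, or these algae may foul columns less than browns do, letting speed and lower handling losses count for more.

**If extracts still fall short.** Results may vary by site and season. Split one powder into six equal portions and extract three by each method. After DNase, require more than 1 µg of clean RNA and a 28S/18S ratio of at least 1.0. Adopt whichever passes. When both do, prefer consistent integrity, then convenience. When neither does, try another CTAB recipe or the specialist kit. This identifies a usable method but does not diagnose the cause.

**What to choose.** Retain CTAB for browns, or wherever it already supplies enough clean, intact RNA. Otherwise, begin these two reds on guanidine and columns.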